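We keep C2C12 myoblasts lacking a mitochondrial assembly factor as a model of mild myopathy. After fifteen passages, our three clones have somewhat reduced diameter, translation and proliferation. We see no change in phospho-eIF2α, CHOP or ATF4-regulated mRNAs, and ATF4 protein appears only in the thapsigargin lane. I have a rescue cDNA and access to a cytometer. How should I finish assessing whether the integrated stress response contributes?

First establish whether the response is on, which your results leave open. Feedback over fifteen passages could conceal modest signaling from all those assays while leaving a thapsigargin burst obvious.

Build parental and knockout reporter lines at below 50% transduction, sorted alike. Red fluorescence should depend on ATF4's two upstream open reading frames. GFP, from another copy of the same promoter, corrects for promoter activity and your general translation deficit.

Run two comparisons: ISRIB against vehicle, and blue-tagged rescue protein against blue tag only, gating on blue cells. Titrate ISRIB around 500 nM for 24 hours.

Record upward of 5,000 singlets per tube on four different days. Your score is median cellular red/GFP divided by the matching day's parental vehicle median. Scores reliably over 1 across clones, lowered by both interventions, indicate activation, provided declining GFP isn't the sole cause. Support for the assay is narrow and shifts may be small, so add days if yours scatter.

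Finally, culture with ISRIB for seven to nine days and assess diameter, translation and proliferation individually. Some may recover without the others.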